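Turning a process up improves its output only to a point, after which output can fall. Dried root in a liquid-nitrogen mill comes out finest at an intermediate impact rate. Faster settings possibly cut the magnetic impactor's stroke short. The rate must therefore be found by comparison, before grinding time is chosen.

Apply this in the following exercise.

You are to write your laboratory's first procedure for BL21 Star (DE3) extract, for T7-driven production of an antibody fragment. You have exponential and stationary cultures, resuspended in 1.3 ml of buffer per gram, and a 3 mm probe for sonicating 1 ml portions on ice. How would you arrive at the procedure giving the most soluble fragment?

Solution: Sonication energy is your impact rate, and soluble yield is your fineness of powder. Simply choosing a high energy would give less active extract, and might make the fragment seem difficult to express.

Unlike the mill's settings, however, yours should not be fixed one after another. The value of run-off, a warm incubation after clarification, changes with energy. This strain does well without it at about 540 J/ml, while at about 1,070 J/ml it recovers lost activity. Testing it at one energy would hide the reversal.

Sonicate both harvests at 270, 540 and 1,070 J/ml, using 50% amplitude and pulses of 10 seconds on and off. Clarify and split each extract. Freeze one half, and incubate the other for an hour at 37°C before respinning and freezing. Assay the fragment in all twelve extracts in triplicate, at 30°C for 20 hours. Expect run-off to help at the highest dose, with 540 J/ml and direct freezing the likely winner, and confirm your choice with an independent preparation.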